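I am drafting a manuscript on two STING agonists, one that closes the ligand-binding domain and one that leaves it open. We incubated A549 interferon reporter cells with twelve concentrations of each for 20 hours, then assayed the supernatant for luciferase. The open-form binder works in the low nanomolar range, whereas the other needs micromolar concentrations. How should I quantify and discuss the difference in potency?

Each supernatant reading sums the luciferase released since dosing, so it reflects when signaling began as well as its strength. Low doses of a slow agonist can go on catching up for many hours, dragging its curve leftward while a fast agonist's barely moves. The gap can therefore change by more than an order of magnitude with harvest time.

Before quoting it, run matched, full titrations at 8, 20 and 24 hours, wide enough to capture both plateaus after a 100-fold shift. Divide the EC50 values at each harvest. Across independent experiments, test whether log(late ratio / early ratio) departs from zero. If so, add harvests to look for a plateau and publish the ratios with their times. If the ratio holds steady, give one value for that window.

Also track STING phosphorylation, normalized for loading, during the first several hours at each compound's 20-hour EC80. Should the open-form binder lag, be cautious about why. A partly inhibited STING assembly is an unproven proposal, and such a dilute compound may simply bind or accumulate slowly.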